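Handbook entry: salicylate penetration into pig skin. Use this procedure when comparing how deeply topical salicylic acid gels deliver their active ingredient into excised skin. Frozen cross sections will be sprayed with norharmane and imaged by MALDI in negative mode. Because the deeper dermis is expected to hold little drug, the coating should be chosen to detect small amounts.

1. Test 5 mM peracetic acid in the matrix, flanked by 2, 3.5 and 7 mM and an additive-free control. Close spacing matters because the helpful range can be very small. On mouse liver and kidney, spotted salicylate reads about 1.5 to 3 times as high at 5 mM, scarcely higher at 1 mM, and no higher at 10 mM. A log series would pass over that gain.
2. Run the test on untreated pig skin bearing equal dried droplets of 1 mM salicylate. The response in mouse organs makes the additive worth trying, but skin may behave differently.
3. Make each solution fresh, with 10 mg/mL norharmane in 70% acetonitrile and 0.1% trifluoroacetic acid, and spray it on three separate occasions. Repeats distinguish a real improvement from a lucky coating.
4. Rank the solutions by raw intensity at m/z 137.02. Crystal appearance serves only to confirm that coverage suits the pixel size.
5. Select the smallest concentration that reproducibly achieves the full improvement, or the control if none improves on it. Use that recipe for every gel being compared.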